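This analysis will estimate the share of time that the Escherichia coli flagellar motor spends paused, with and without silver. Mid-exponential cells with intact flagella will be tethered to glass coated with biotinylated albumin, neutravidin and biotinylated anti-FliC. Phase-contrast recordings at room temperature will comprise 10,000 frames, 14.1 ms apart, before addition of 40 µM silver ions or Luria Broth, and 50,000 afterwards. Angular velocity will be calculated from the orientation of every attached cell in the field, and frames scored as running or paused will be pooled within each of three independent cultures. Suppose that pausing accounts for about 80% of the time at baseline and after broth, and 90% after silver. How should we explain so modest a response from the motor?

Let's start with the baseline. A freely tethered cell turns at roughly 5 to 10 Hz and pauses perhaps a tenth of the time or less. We record at 71 frames per second, giving 7 to 14 frames per turn, so undersampling cannot explain 80% pausing.

However, these cells have several intact flagella, and the surface is coated with antibody against them. A second anchor, or a stuck body, stops rotation whatever the motor does. Because we score every attached cell, each immobilised one contributes nothing but pauses. If working tethers pause 10% of the time, our baseline implies that only about 22% of cells can turn. The readout is nearly saturated before silver arrives.

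Now we compare running time, which falls from 20% to 10%. Among those rotatable cells, pausing would rise from roughly 10% to 55%. Unchanged pausing after broth argues against progressive sticking as the cause.

So the modest response most likely reflects dilution by immobilised cells, while silver roughly halves running time. We should select cells that rotate steadily during the 141-second baseline, follow each through the next 705 seconds even if it stops, and compare with identically selected broth controls.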